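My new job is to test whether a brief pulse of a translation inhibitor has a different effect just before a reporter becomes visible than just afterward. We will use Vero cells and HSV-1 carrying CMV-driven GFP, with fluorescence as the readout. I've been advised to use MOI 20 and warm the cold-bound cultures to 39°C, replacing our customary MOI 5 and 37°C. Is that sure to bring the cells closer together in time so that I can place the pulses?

Yes, it tightens reporter onset in this system. Vero cells, a CMV promoter and MOI 20 are precisely the conditions for which the benefit is established.

Without it, I'd be treating a mixed population. After cold binding and warming to 37°C, the first and last cells turn on more than three hours apart, and the middle fifty percent take around an hour. A pulse near the median would be early for some cells and late for others, blurring the contrast I need. Infecting virtually all of them doesn't prevent this.

Here is my procedure.

1. I'll grow the cells in their normal serum. Starving them brings no detectable extra synchrony at the recommended dose and temperature.
2. I'll bind at MOI 20 for an hour at 4°C. The dose is the smaller contribution: at 37°C it brings the median closer to the first onset but scarcely changes the middle fifty percent.
3. I'll bring the cultures rapidly to 39°C and maintain that throughout, prewarming the drug and wash solutions too. This step deserves the most care because it does most of the narrowing. The median will hardly move.
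4. I'll handle mock infections at 39°C on the same clock, since heat can change the host cells, and give each pulse a vehicle control.
5. Before using any inhibitor, I'll film untreated wells at ten-minute intervals and record when each cell appears. A narrower distribution still has width, and I need that width to position the treatments.

My question concerns GFP, so I can proceed without showing that the virus's own genes behave likewise. That would be a separate claim requiring RNA staining in individual cells, particularly as CMV is a heat-responsive promoter.

I'll take the advice, finish the early pulse before the pilot's onset window opens, and start the late pulse once nearly all infected cells are green.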